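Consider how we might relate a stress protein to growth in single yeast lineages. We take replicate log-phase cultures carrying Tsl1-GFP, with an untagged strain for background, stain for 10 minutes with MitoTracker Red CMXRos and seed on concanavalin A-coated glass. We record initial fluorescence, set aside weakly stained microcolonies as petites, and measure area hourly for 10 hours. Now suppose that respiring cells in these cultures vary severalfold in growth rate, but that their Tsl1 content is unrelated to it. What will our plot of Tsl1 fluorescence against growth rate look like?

Let's put growth rate on the horizontal axis. Respiring cells spread severalfold along it with the same average Tsl1 throughout, so any slope must come from something else.

Petites that pass our staining threshold could supply one, if they are also rich in Tsl1. Suppose, roughly, that 5% of founders are petite and we miss a tenth. They would form about 0.5% of our points. Even at three times the usual Tsl1, they would lift a slow group containing a tenth of all colonies by only about 10%. They also grow at roughly three quarters of the normal rate, inside our existing spread. A strong trend would need much poorer gating, which we can check by staining a known petite.

We might also worry that slow cells accumulate GFP because they dilute it less. With doubling taking 90 minutes or more and maturation taking tens of minutes, incomplete maturation could favour slow cells modestly, but dilution itself is already included in the Tsl1 content we have supposed is unrelated to growth.

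We should see a broad, essentially flat cloud of background-corrected initial fluorescence against growth rate, perhaps with a few slow, bright outliers but no substantial negative relationship.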